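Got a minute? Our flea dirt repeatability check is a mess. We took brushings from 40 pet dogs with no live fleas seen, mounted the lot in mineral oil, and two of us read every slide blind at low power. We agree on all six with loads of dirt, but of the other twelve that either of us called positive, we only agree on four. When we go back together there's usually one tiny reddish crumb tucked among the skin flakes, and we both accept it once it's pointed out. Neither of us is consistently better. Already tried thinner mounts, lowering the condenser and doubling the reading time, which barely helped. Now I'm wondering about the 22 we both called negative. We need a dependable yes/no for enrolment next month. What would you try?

I'd add a wet-paper test. Your disagreement is about finding the crumb, and in oil it stays tiny and hidden. In water, the dried blood dissolves into a red-brown halo much larger than the speck itself.

Take fresh brushings, with fixed sites and timing, say two minutes over the whole body, including the rump, tail base and back. Remove loose hair and halve the debris. Spread half thinly on white blotting paper and add just three drops of water, since flooding washes out faint halos. Let it dry for ten minutes, tap off the debris and read with a hand lens. Read the other half in oil, which occasionally catches dirt the paper misses. Define a positive beforehand as at least one halo or characteristic particle in either half, and run crushed known flea dirt and clean grit as controls. Avoid scabs, which can also bleed colour, and check for broken skin when only the paper is positive.

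Some of your 22 negatives could well be positive, since crumbs that one reader misses can be missed by both. Oiled material won't wet reliably, so resample, including those dogs if you can. Both of you should score the same papers and slides blind, to check that agreement improves, and a photograph gives you a record.

If you then agree on each sample but repeat brushings disagree, sampling is the limit, so pool two longer brushings per dog. If enrolment requires active infestation, add a timed comb for live fleas, because dirt can outlast them.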